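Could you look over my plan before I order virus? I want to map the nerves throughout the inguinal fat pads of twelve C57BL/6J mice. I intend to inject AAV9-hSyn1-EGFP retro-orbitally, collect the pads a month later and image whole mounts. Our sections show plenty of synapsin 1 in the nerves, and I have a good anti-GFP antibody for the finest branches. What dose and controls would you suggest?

What catches my eye is that you are relying on synapsin staining to vouch for hSyn1. The endogenous protein does not predict how that promoter fragment behaves. With systemic AAV9, it can label just a few axons in this depot and miss those positive for tyrosine hydroxylase (TH) or CGRP. Your antibody will not repair that gap.

Order AAV9-EF1α-EGFP instead. It covers both classes, whereas CAG does so with considerably more adipocyte signal. Give 1e12 vector genomes per mouse by your planned route and wait four weeks. Include saline-injected animals to judge autofluorescence.

Stain the pads for GFP, TH and CGRP, and trace segments that lie clear of labelled cells. If you later need one population alone, keep EF1α and use a Cre-dependent construct in a driver line.

This advice rests on limited qualitative evidence, and other groups' findings vary. Before committing all twelve mice, score the GFP-positive fraction of each class in bundles, beside vessels and among adipocytes in a pilot. If either is absent, revisit the promoter or capsid.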